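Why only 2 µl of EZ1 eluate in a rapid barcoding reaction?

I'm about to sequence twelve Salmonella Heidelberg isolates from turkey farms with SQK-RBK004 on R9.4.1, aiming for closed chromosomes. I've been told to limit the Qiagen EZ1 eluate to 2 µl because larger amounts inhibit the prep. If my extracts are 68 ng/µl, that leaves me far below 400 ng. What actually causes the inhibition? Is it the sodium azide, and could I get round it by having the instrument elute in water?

The cause is unsettled. More than 2 µl of EZ1 eluate does inhibit the prep, with the evidence being people's experience at the bench rather than a documented comparison. Think of 2 µl as a limit that works, not an optimised value.

The kit relies on a transposase, and whatever is in your extract goes into the reaction with it. Sodium azide from the elution buffer is one candidate. Chaotropic salt or ethanol carried over from extraction is another. That is why eluting in water on the instrument might not help: it removes the azide but could leave the carryover. Dilution and bead cleanup reduce the inhibitor in either case.

Missing 400 ng matters less than you fear. In your system, about 125 ng of diluted DNA can close the chromosome with no purification and no short reads, although it may not do so as dependably as full input. Routine cleanup doesn't detectably improve depth, read length or closure.

Here is the procedure.

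1. Get a Qubit reading for each extract and work out how much DNA 2 µl contains.

2. If that is around 125 ng or more, add 2 µl to 5.5 µl of water and use this as your sample.

3. If it is a long way under, you are at an untested input, so clean that extract. Use AMPure beads at 1×, flick the tube to mix, and follow the manufacturer's washes. Let the beads air-dry for up to 20 minutes, then elute with 20 µl of water. Read it on the Qubit again and use up to 400 ng in 7.5 µl.

4. Barcode, pool all twelve and sequence for 48 hours.

5. Assemble with Flye, turning to Canu for any chromosome that doesn't circularise.

At 68 ng/µl you will have 136 ng per barcode, so leave the extraction as it is, skip the beads, and use 2 µl plus 5.5 µl of water.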